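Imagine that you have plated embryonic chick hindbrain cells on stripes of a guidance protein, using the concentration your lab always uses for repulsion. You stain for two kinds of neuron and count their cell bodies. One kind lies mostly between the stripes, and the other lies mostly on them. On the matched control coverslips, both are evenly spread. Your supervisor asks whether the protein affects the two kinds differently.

A hasty report can mislabel cells as unresponsive when a dose repels their neighbors but is too weak to stop them. That is why an evenly spread population deserves about fivefold more protein. Here, though, your second population already accumulates, so your usual dose resolves both responses. Keep it. For each kind, divide the density on the stripes by the sum of the densities on and off, and compare with controls, which should give about 0.5. Report avoidance and accumulation, and measure movement before you call that accumulation arrest.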